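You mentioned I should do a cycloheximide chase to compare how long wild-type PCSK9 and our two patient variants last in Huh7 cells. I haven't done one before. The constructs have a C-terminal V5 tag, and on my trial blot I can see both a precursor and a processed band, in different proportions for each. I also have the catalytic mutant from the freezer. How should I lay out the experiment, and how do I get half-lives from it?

Run the chase on both cells and medium, because processed PCSK9 is secreted and loss from the lysate isn't necessarily degradation. The precursor (about 74 kDa) also disappears by conversion to the processed form (about 62 kDa). Your catalytic mutant shows how uncleaved, ER-retained protein behaves.

Transfect one dish per construct, including the mutant, and split into 12-well plates the next day so expression is even. At 48 hours, wash and add equal volumes of low-serum medium with 50 to 100 µg/mL cycloheximide. Collect cells and medium at 0, 0.5, 1, 2, 4 and 8 hours. Include an eight-hour vehicle well and untransfected cells, and blot c-Myc to confirm that translation stopped.

Load equal fractions of each well, keep each time course on one gel, and quantify unsaturated V5 bands, normalising lysates to a total protein stain. Plot precursor, processed and total cellular signal relative to time zero. Fit an exponential decay to the total, giving a half-life of 0.693/k, and compare values from three independent transfections. Call this the cellular residence half-life. Only loss from cells plus medium, corrected for the fractions loaded, suggests degradation.

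If a variant barely falls, report over eight hours, since longer chases become toxic, or switch to a metabolic pulse-chase. Your differing band ratios already hint at altered processing or secretion, so the medium blot may be the most informative.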